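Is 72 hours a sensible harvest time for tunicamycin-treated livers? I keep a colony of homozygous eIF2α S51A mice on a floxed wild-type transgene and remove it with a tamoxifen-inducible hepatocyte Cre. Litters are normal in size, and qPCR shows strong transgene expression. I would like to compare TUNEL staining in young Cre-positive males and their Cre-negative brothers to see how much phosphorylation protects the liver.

Both groups could be dead by then, so change your controls as well as your timing. Strong qPCR signals can hide scant wild-type protein competing with S51A, leaving those healthy brothers partly deficient and masking the pathway's importance.

Breed in an endogenous wild-type allele and use Cre-negative heterozygous carrier littermates as controls. Start with a harvest by 24 hours. This warning rests on one line, so test yours: follow both zygosities, with and without Cre, using humane endpoints. Trust rescued homozygotes only if their signaling, damage, and survival match the heterozygotes' throughout.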